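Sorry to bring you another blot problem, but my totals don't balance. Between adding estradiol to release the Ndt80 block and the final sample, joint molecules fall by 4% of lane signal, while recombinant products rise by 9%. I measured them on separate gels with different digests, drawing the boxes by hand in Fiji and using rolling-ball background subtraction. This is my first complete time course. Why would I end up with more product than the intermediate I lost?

Most likely nothing is wrong. Joint molecules are a snapshot, whereas products accumulate, so intermediates that form and resolve between samples go uncounted. Cells keep making double-strand breaks during the arrest, so breaks still awaiting repair at release add products too. Any noncrossovers in your total also mostly bypass stable joint molecules.

Joint molecules are easily underestimated too, because they smear and, without psoralen crosslinking, can fall apart during extraction. Different digests may also count different subsets of molecules, so the percentages needn't balance.

First, requantify the original, unsaturated images without rolling-ball subtraction, which can erase broad signals. Use consistent boxes and adjacent background, include all joint molecule species, and divide by total lane signal. If the gap shrinks, it was partly measurement. If it stays, plot the two curves separately and compare their timing. Next time, crosslink and sample every 30 minutes just after release.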